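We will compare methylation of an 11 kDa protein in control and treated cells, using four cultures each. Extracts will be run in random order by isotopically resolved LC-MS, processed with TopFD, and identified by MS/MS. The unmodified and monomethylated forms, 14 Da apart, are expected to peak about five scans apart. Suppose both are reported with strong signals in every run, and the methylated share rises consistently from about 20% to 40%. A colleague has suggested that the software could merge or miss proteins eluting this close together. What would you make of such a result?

My first question is whether these two forms overlap in mass as well as in time. At 11 kDa, I estimate that an isotope envelope is roughly six or seven daltons wide at half height. Centres 14 Da apart therefore leave only the weak tails overlapping. With resolved isotopes, TopFD should see two distinct envelopes even if they coelute completely, and the five-scan offset adds a little help.

Could it still merge or miss one? That is possible for weak or heavily overlapping features, but both forms here are strong and separately reported in every run. To turn 20% into 40%, an error would have to shift the methylated-to-unmodified ratio from 0.25 to about 0.67, a factor of 2.7, consistently with treatment. I cannot see small envelope tails doing that, and random run order makes drift an unlikely explanation.

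I also wonder whether the forms ionise or are recovered differently. One methyl group should make little difference to an intact protein of this size, and any fixed bias would slightly alter the percentages while preserving the fold change in their ratio.

I would take the result as a real, approximately twofold increase in the monomethylated share, about 20 percentage points, calculated from the two forms' combined signal. Overlaying their extracted ion chromatograms and raw envelopes would be an easy way to show the colleague the separation, but the software concern gives me no reason to discount the finding.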